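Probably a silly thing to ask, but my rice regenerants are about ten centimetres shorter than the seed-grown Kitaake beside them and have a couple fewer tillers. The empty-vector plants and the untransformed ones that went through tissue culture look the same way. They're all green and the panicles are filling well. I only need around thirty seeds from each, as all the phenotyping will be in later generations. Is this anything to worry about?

No, this is normal for rice coming out of tissue culture. Regenerants are often shorter and have fewer tillers than seed-grown plants, because they have spent weeks on hormones and then had to establish roots and adjust to soil. Your empty-vector and untransformed regenerants look the same, which points to the culture process rather than your construct. Green Kitaake plants with well-filled panicles should comfortably give you thirty seeds each.

Carry on with your usual care, and when it comes to harvest:

- Collect the panicles when most grains are hard and straw coloured, usually about 30 to 40 days after flowering.
- Keep each plant's seed separate and save all of it, since the transgene will segregate and spares are useful.
- Dry the seed in labelled paper envelopes for a week or so, then store it cool with silica gel.
- If you want to sow straight away, give the dried seed three to five days at about 45 to 50 °C to break any dormancy.

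The size difference usually disappears in the next generation. When you phenotype, use two or three independent lines and compare each with its own null segregant siblings, which helps control for the occasional heritable change from culture.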